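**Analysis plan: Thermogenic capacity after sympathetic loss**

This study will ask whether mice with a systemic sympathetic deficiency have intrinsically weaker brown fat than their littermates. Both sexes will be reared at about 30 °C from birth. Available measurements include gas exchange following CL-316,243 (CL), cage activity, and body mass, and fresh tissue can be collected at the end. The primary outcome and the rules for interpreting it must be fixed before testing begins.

Conventionally, CL responses are compared under pentobarbital, but this can greatly understate capacity in sympathetically deficient mice. The probable, though unverified, reason is that they cannot sustain oxygen delivery during anesthesia. Subtracting a vehicle response leaves this bias intact.

**Primary outcome.** We will measure conscious, individually caged mice at 33 °C. Approximately 90 minutes of acclimation will precede saline, a common settling interval established in pilots, and CL (1 mg/kg subcutaneously). Induced energy expenditure (EE) will equal the 40–180 minute mean minus settled baseline, provided that window excludes handling spikes.

**Model.** We will estimate sex-specific genotype contrasts from `induced EE ~ genotype * sex + body mass` and examine activity as an alternative explanation.

**Tissue confirmation.** Collagenase-digested brown fat will undergo respirometry at baseline and with sequential CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). Genotypes will run in parallel, then in exchanged chambers. We will report basal and basal-normalized rates, depot mass, UCP1, and respiratory chain proteins.

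**Decision rule.** A whole-animal shortfall accompanied by normal tissue findings will be interpreted as probably originating outside brown fat.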